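No separation can distinguish molecules that move through it at the same rate. Their signal is generally assigned to whichever one the experimenter had in mind.

Dairy chemists encounter this after cross-linking milk proteins with transglutaminase. The chromatographic peaks assigned to whey proteins may actually grow, although the enzyme cannot make whey protein. Newly linked products probably share their retention times, exaggerating how much survives.

Microbiologists encounter it when counting large plasmids. A DNA circle opened by a nuclease can join a linear plasmid of similar length in one gel band, and so go uncounted. Sequencing and specific probes tell them apart. In each field, the correction comes from examining an independent property.

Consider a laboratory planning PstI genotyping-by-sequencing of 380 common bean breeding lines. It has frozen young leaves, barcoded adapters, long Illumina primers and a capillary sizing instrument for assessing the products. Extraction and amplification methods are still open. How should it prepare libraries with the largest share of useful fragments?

Here too, migration will be the sole evidence of what has been made. A short peak will suggest primer dimer, as a retention time suggests whey, while an amplicon from the leaf could go unrecognised like the opened circle. Reagents would be blamed and the extraction left unquestioned. The independent property in this case is which template the product requires.

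For bean, the dominant product near 90 bp from total DNA most likely requires mitochondrial template, probably through partial primer annealing. Because it competes during amplification, the method should prevent it from forming.

Resuspend ground leaf in 100 mM Tris-HCl at pH 8, 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. Centrifuge at 200 g for 10 minutes and extract the nuclear pellet. After digestion and ligation, amplify for about 24 cycles, alternating 20 seconds at 95°C with 20 seconds at 72°C. Inspect the trace for residual product, and only then gel-select 200 to 500 bp.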